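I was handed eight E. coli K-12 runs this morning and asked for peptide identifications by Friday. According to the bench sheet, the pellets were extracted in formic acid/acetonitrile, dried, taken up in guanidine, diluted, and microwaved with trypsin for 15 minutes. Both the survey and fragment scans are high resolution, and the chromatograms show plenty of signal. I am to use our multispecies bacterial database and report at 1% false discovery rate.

A quick report from my saved settings could omit more than half the peptides and still look healthy. Those settings permit two missed cleavages, while such a short digest may consist mainly of longer, partly cleaved pieces. I couldn't catch that from the hit list, because those sequences would never have been candidates.

So I need the masses of everything that was fragmented, from M = z × (m/z − 1.0073). A thorough digest falls mostly under 3,000 Da. If around half of mine is heavier, that points to unfinished cleavage.

My working limit will be five, with a 6,000 Da ceiling and length and charge ranges to match. Three is tempting for speed, but five should give two to three times the default yield, which easily repays the computing time.

That estimate isn't widely validated, so I'll run two files at every limit from two through five, with identical filtering, and keep going if counts climb. Once I've confirmed that the new hits carry extra uncut sites and stand clear of decoys, all eight get the lowest setting near the plateau.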